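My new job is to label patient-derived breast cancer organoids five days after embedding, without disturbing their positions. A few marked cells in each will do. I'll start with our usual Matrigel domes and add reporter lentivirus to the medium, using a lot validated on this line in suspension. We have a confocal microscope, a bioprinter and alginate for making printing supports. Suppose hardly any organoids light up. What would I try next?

Everyone would blame the vector first, but this lot already labels these cells. The reagent has to cross a material, then, and I'm tempted to rule out every recipe containing that material. Yet a mixture has its own structure, and can admit things that each component in bulk would hold back.

If I assume that Matrigel must seal any gaps and alginate must be too fine-meshed, I'll dismiss a blend untried. I'd end up dissolving the domes and losing the positions I need.

I couldn't have deduced it, but Matrigel mixed with dilute alginate microgels permits nearly 90% positive organoids after setting, against almost none in Matrigel alone. Access probably improves, for reasons still unproven.

So I'd make 0.5 wt% microgels, neutralize and equilibrate them in medium, and mix the packed slurry 1:1 with Matrigel at 4 °C. I'd seed fresh organoids near the surface and set the gel at 37 °C for 5–10 minutes. On day five I'd pilot doses in the overlying medium, beside pure Matrigel and vector-free wells, and count positive organoids a few days later.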